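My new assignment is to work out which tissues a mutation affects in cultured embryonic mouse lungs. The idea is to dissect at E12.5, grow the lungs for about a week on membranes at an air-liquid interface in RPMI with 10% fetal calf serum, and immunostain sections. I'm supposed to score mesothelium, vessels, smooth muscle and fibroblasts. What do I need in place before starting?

I can't assume that abnormal staining means a phenotype. Even normal lungs cultured this long fail to show the in vivo patterns of WT1, ALDH1A2 and KDR, though nobody should mistake that image-based finding for a measurement. ACTA2, TAGLN, EMCN and POSTN largely keep theirs.

So I'll first process several independent control explants with uncultured E14.5 and age-matched lungs, stain everything together, and score blind. Only markers that label the right structures in both kinds of tissue go forward to mutants. If I can't reliably recognize mesothelium in controls, I'll score it in uncultured lungs.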